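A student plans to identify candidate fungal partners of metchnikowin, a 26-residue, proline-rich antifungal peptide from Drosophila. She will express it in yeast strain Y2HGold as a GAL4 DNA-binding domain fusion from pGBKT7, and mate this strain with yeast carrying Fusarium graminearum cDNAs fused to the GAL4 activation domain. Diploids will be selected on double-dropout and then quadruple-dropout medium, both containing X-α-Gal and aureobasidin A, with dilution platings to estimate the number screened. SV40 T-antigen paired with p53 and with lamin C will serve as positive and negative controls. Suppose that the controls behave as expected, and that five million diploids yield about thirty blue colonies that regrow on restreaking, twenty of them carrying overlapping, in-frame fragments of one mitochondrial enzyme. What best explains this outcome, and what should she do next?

I picture a diploid just after mating. It makes metchnikowin attached to the GAL4 DNA-binding domain, sends it to the nucleus, and then meets aureobasidin A. To grow, turn blue and later survive without histidine and adenine, it must keep several reporters switched on.

Could the bait do that alone? Proline-rich sequences can activate transcription, and the T-antigen controls do not test this bait. But every diploid carries it, so meaningful autoactivation would give widespread growth with unrelated prey. Thirty colonies from five million, with twenty converging on one enzyme, is the opposite pattern.

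I also wonder whether an antifungal peptide would sicken its host during mating and selection. Here it is tethered to a larger protein inside the nucleus, which is quite different from free peptide attacking a fungus from outside. Recovering five million diploids, with positives that regrow, argues against toxicity severe enough to spoil the screen.

That leaves the prey. An enzyme fragment fused behind the activation domain is directed to the nucleus, so its mitochondrial origin is no obstacle to being recovered. Away from its usual partners, however, it might stick to the GAL4 domain or to many baits. Distinct overlapping fragments show independent recovery of the same region, but a sticky region would also recur, so specificity still needs the usual check.

I think the best explanation is a real two-hybrid interaction between metchnikowin and the region shared by those fragments, making the enzyme her leading candidate. She should rescue the prey plasmids and retest them in fresh yeast against metchnikowin, empty pGBKT7, lamin C and ideally a scrambled peptide, including bait with empty prey vector. She should then test binding of synthetic peptide to the enzyme and measure its effect on enzyme activity in Fusarium mitochondrial preparations. Calling it an antifungal target would also require evidence that the peptide reaches and affects it in living hyphae.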